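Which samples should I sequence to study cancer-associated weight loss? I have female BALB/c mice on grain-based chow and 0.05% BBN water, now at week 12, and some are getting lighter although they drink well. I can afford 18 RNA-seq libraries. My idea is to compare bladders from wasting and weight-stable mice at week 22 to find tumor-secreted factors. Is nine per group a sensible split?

Change the tissue before settling the split. The likeliest source of that weight loss is invasive urothelial carcinoma in a ureter or renal pelvis. With your strain, sex and regimen, nearly 90% of assessable mice have it by 17–20 weeks, but only about one in five, or fewer, has bladder cancer. Your libraries would mostly come from an organ without the tumor.

Harvest around week 17, because deaths before week 20 are common and waiting would cost you the animals you most want. Take both kidneys, both ureters end to end and the bladder from everyone, and get histology on mice found dead too. Section even unremarkable pelves and ureters, then extract RNA from confirmed tumors.

Reserve some libraries for matching tissue from untreated females. The tumor-free side of an exposed mouse still carries mutations and DNA damage. Also avoid switching to purified food, as diet can change which site develops cancer.

The link to wasting is not firmly established. Before paying for sequencing, check that your thin mice really have upper tract invasion and kept drinking normally.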